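A hasty reader assumes that a mouse cortical neuron without tracer sends no axon to the injected lower brain region. Yet small injections miss the earliest-born neurons, and assigning every blank cell to the other class can invert the order in which the classes seem to arise.

Likewise, cultured cells given several plasmids together often express only some, for unknown reasons. Counting every cell with one marker as fully equipped understates what a complete cell produces. Both errors come from presuming full coverage.

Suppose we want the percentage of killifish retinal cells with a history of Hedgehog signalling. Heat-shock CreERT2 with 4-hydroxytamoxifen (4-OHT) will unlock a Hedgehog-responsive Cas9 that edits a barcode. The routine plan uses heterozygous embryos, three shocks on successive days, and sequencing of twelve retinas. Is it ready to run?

The denominator includes every cell, whether or not the tool works in it, and such counts run low.

| Case | Presumed complete | Overlooked |
|---|---|---|
| Cortex | Tracing | Early neurons |
| Culture | Co-expression | Partial expressers |
| Retina | Excision | Cells with locked Cas9 |

Hedgehog history could be undercounted, so pilot first. Here the aim is to raise coverage, rather than add labels. Sparse zebrafish data suggest that three separated shocks hardly beat one, which edits roughly 20% of barcodes. An early shock followed by 16 pulses edits roughly 80%, enlarging deletions without measurably harming survival.

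After an early shock, put single embryos in PCR tubes with 100 µl of 10 µM 4-OHT. Try 16 cycles of 37°C for 25 minutes and 28.5°C for 45, adjusting for killifish staging and tolerance. Check survival, and adopt cycling if sequencing shows more editing than in routinely treated siblings.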